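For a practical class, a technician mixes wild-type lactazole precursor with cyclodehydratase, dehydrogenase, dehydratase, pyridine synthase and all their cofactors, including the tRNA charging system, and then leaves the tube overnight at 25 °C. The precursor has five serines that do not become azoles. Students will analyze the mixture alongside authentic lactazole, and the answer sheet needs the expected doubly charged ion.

The usual calculation assumes the native modification pattern, which can fail when additions are staged. Withholding the synthase lets all five serines dehydrate (−18 Da), while adding it with the dehydratase after azole formation leaves only three dehydrated (+18 Da). Here every enzyme was present from the beginning, so the native count of four applies.

Subtracting the azole losses, four waters, the leader amide and the cyclization water from the precursor leaves native lactazole, about 1400.4 Da. Two protons give (1400.4 + 2.015)/2 ≈ 701.2. Put that on the sheet and compare with the standard as usual.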